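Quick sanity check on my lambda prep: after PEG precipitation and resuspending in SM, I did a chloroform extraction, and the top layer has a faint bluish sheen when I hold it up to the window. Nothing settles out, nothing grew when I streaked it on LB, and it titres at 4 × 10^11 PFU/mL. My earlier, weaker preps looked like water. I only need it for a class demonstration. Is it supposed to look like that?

Yes, that's how a good, concentrated lambda prep should look. Phage particles scatter blue light more strongly than red, and at a few times 10^11 PFU/mL there are enough to give a faint opalescence. Your earlier preps were simply too dilute to show it.

It's ready for the demonstration:

1. Move the top, aqueous layer to a clean tube, leaving the chloroform and interface behind, and keep it dark at 4 °C.
2. Dilute in SM for plating. At your titre, 100 µL of the 10^-8 and 10^-9 dilutions should give about 400 and 40 plaques.
3. Grow the host with 0.2% maltose and 10 mM magnesium sulfate for good adsorption.

Show the class the tube beside plain SM, lit from the side against a black background, so they can see the sheen too.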